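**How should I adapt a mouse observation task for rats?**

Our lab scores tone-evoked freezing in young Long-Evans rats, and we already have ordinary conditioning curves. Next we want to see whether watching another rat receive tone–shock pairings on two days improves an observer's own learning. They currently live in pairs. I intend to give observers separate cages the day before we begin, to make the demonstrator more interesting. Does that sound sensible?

**Best answer:** An observer's freezing can reflect its recent housing as well as what it watched. In C57BL/6J mice, isolation beginning a day before observation can weaken later fear acquisition, despite its reputation for increasing social interest. The evidence is slim and does not extend to every mouse strain, so rats need their own check.

By default, keep your pairs together before and between sessions, separating them only for procedures. Before adopting isolation, pilot paired and single housing, each with tone–shock and tone-only demonstrations, and test whether housing changes the boost from observation.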